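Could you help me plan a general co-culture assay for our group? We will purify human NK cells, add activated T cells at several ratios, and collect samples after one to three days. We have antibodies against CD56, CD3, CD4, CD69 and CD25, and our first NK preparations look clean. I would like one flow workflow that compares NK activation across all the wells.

Build the workflow around a tracking dye applied to the NK cells before mixing. Activated T cells can pass CD3 to a sizeable minority of NK cells, and by day three most may stain weakly for CD4. Selecting CD3−CD4− events would discard real NK cells, probably including your best responders.

1. Verify purity, because stray T cells will be labelled too.
2. Give the NK cells 5 µM CFSE for 10–15 minutes at room temperature, then quench and wash well. Leave FITC free of antibodies.
3. Use that batch for every ratio and for NK-only wells. Add unlabelled T-only and unlabelled NK controls.
4. Collect with EDTA and pipetting to break up cell pairs.
5. Define NK cells as live CFSE-positive singlets. Confirm CD56, and keep CD3-positive and CD4-dim events.

At each harvest, make sure the dye still separates the populations. The effect on activation readouts is inferred rather than established, so record for each donor how many labelled cells a conventional gate would reject and how the result would shift.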